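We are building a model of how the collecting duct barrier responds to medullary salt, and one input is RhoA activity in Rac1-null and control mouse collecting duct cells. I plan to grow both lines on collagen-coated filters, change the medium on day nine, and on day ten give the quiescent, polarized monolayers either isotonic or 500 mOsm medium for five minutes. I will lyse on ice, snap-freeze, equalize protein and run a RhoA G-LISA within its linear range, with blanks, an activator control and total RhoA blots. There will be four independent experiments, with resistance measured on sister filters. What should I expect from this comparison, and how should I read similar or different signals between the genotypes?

Hypertonicity will probably raise active RhoA in your control cells within five minutes. The null line is harder to predict, since losing Rac1 antagonism could raise its baseline, but ten days of culture allows compensation. GTP hydrolysis, assay saturation and unequal RhoA abundance are already covered by your cold lysis, linear range and blots.

The larger risk is the medium itself. Your cells will have spent a day in their old medium, and if the replacement contains fresh serum, its lysophosphatidic acid can strongly activate RhoA on exactly this timescale. Draining and refilling adds a mechanical stimulus. The isotonic arm receives the same treatment, but that only cancels if the responses add together. If the exchange pushes RhoA near its cellular maximum, all four groups could look alike while the plate remains perfectly linear, and a genotype difference could reflect serum sensitivity. I cannot tell how large this would be without knowing your medium.

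The lines may also receive different osmotic challenges. A Rac1-null monolayer may be leakier, so salt applied only apically would reach its water-permeable basolateral membrane sooner. Your resistance measurements would reveal the leak but could not correct the RhoA values for it.

I would keep the design, but start the five minutes by gently adding a small volume of concentrated NaCl to the existing day-nine medium, giving controls the same volume of isotonic saline. Make that addition to both chambers so that each reaches 500 mOsm. Then compare the salt-induced change between genotypes within each experiment, alongside their baselines. Similar rises would suggest that Rac1 is dispensable for this early response, within the precision of four experiments, while different rises would suggest that its loss alters the response. A high, flat null signal may mean little remaining headroom, and no rise in either line leaves Rac1 dependence untested.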